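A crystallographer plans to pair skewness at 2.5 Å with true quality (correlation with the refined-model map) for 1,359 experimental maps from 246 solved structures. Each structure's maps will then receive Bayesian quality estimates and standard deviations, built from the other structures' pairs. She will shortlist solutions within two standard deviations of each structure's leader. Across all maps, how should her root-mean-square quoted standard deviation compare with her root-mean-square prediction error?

The 1,359 maps are not independent: there are five or six per structure on average, sharing features such as solvent content and data quality. Such clustering could make the quoted uncertainties too small if a map's close relatives dominated the data used to predict it. Here, however, each structure is excluded from its own calibration. The remaining 245 structures supply both the scatter within structures and the scatter between them, which is the variation that a map from an unseen structure faces.

The posterior standard deviation describes the spread of true quality among maps with a given skewness. The prediction error, measured from the posterior mean, is a draw from essentially that same spread. Averaged over all maps, the posterior variance should therefore match the mean squared error. Clustering reduces the effective sample size, but a few hundred structures are ample for calibrating a relationship with one predictor.

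**Her root-mean-square quoted standard deviation should be about equal to her root-mean-square prediction error**, with a ratio near one and only modest departures from sampling and smoothing. This holds even if skewness is an imperfect predictor, because extra scatter increases both quantities together. Shortlisting does not disturb the comparison, since it happens afterwards and she is averaging over all maps, whether shortlisted or not. The quoted standard deviations thus give her a realistic scale for deciding which solutions to keep.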